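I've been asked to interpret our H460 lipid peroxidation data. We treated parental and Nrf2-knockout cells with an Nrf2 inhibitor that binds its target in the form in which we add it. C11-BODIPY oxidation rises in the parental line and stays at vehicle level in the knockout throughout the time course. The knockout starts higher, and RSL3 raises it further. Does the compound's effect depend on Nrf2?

I would hesitate if this were a prodrug activated by reduction, since deleting Nrf2 could then remove the target and slow drug release together. Labs disagree about which reductants such drugs need, so I would check uptake and release in each line. Our inhibitor is already active when added, however, so there is no activation step to lose. RSL3 shows that the signal had room to rise. I'll read the knockout in the usual way, show baselines beside fold changes, and write that the result supports Nrf2 dependence.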